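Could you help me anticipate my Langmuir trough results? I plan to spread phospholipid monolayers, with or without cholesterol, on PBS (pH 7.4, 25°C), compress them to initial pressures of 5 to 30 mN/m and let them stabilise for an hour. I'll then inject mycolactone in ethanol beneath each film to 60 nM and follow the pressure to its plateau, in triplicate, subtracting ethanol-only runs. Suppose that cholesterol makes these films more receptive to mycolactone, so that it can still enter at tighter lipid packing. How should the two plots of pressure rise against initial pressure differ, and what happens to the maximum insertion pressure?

At fixed area, molecules entering a monolayer crowd the lipids and raise the pressure. Entry costs more work as packing tightens, so the pressure rise usually falls about linearly with initial pressure. Extrapolating to zero rise gives the maximum insertion pressure.

Aggregation could complicate this, since mycolactone is hydrophobic. However, 60 nM is only about 45 ng/mL, and substantial self-association at that dilution is unlikely for a molecule bearing several hydroxyl groups. Any clumps formed in the injection plume should largely disperse. Both films also receive the same solution, so a modest loss of monomer would reduce both responses without reversing their order.

Supply and timing can be estimated too. An illustrative 80 mL trough holds about 5 nmol of mycolactone, while 50 cm² of film holds roughly 14 nmol of lipid. With a compression modulus near 100 mN/m, a 5 mN/m rise requires about 5% of the area to be occupied, or roughly 0.5 nmol of mycolactone. Depletion could trim the larger rises in loose films, but it fades towards the intercept, where uptake is smallest. Diffusion across a few millimetres takes hours, so gentle stirring and following each run to its plateau, as planned, matter more than supply.

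Both plots should therefore slope downwards, with the cholesterol line lying above the other at high initial pressures and reaching zero further to the right. Cholesterol raises the maximum insertion pressure. Its line will be shallower if the two films respond similarly at low pressure, or roughly parallel if cholesterol increases the response throughout, so the slope alone is not diagnostic. An intercept above roughly 30 mN/m would suggest that mycolactone can enter at the packing of a cell membrane, although that value would be an extrapolation beyond the measured range and would apply to 60 nM.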